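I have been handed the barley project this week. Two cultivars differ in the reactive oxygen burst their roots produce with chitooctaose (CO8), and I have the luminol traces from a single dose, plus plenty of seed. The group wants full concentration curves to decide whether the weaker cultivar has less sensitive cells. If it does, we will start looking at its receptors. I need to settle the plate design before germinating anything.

My comparison assumes that equal additions mean equal exposure. But roots make chitinases, which chop CO8 into less active pieces. Medicago can get through about half in ten minutes. If one barley cultivar digests it faster, I could end up chasing receptors over a difference in enzymes. Washing would not settle it, as the tissue can keep making more.

I do not know the rate in barley, so I will first take timed bath samples from each cultivar, with and without the chitinase inhibitor acetazolamide. MALDI-TOF with 2,5-dihydroxybenzoic acid will let me follow CO8 and spot short oligomers in our stock. If loss is negligible, I can drop the inhibitor.

Otherwise, I will leave 5 mm segments overnight in wells holding 200 µL water. Next morning, half get 1 mM acetazolamide for 30 minutes and half get vehicle. I want it fully dissolved, with DMSO matched at about 0.1%.

Then I will swap in 200 µL of CO8 with 20 µM luminol and 10 µg/mL horseradish peroxidase. The treated wells must have 1 mM acetazolamide in this mix too, because the loss happens during exposure. Reading starts at once and covers the whole burst, probably 40 minutes.

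That makes four curves, each starting at 0.1 nM to 10 µM and extended if a plateau is missing. After subtracting each curve's zero-CO8 wells, I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with independent maxima.

Carbonic anhydrases are another target of this drug. I will equalize pH and look for unrelated effects using flg22 and a peroxide reaction without roots.

All four EC50 values go in my report. A cultivar gap that closes under protection would point toward degradation. One that persists would fit a difference in perception, provided the bath samples show similar CO8 survival, since inhibition is only partial.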